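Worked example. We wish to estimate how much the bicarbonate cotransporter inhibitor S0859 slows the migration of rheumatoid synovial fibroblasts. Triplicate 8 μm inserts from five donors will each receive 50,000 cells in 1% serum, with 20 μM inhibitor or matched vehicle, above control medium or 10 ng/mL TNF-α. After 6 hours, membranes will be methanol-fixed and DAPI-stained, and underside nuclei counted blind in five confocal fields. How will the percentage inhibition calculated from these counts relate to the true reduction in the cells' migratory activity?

If this experiment gave you the wrong percentage while the vehicle and TNF-α wells behaved perfectly, I would look at the assumption that every missing nucleus represents a healthy cell that moved too slowly. A cell that died or never attached is also absent from the underside, and matched vehicle cannot reveal either effect of the drug.

For killing alone to mimic 50% inhibition, though, about half the cells would have to be lost or disabled within six hours. Synovial fibroblasts are robust, the exposure is short, and 20 μM is within the usual range for inhibiting bicarbonate transport in living cells. Low serum leaves more drug free, but the cells retain sodium-proton exchange to defend their pH. Damage on that scale is unlikely, and losing a few percent would shift your estimate by only a few points. Attachment would likewise have to be substantially impaired, whereas these cells normally adhere early in the six-hour window. A parallel well stained for live, attached cells would check both cheaply.

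The other step I would consider is assigning nuclei to the correct face of the membrane. Counting unmigrated cells would add background to both groups and shrink the apparent inhibition. However, the faces are roughly 10 μm apart, which confocal sectioning with a suitable objective resolves, and you are specifically counting the underside. Six hours is also too short for differences in division to matter, or for these slow cells to be likely to exhaust the upper pool and flatten the comparison.

Your percentage should therefore track the true reduction in migration reasonably well, with no large systematic bias in either direction. Calculate it for each donor as 100 × (1 − inhibitor count/vehicle count), separately for control medium and TNF-α, and report it as the reduction in cells crossing the membrane over six hours.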